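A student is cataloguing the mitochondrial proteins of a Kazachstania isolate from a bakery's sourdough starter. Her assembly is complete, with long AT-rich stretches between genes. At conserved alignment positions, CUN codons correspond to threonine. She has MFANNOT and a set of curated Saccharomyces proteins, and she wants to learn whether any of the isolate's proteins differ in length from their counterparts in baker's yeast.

**1. Which code should she give MFANNOT, and why?**

She should give it table 4, using `-g 4`. Table 3 would permit starts at AUA, which is frequent upstream of these genes and is not a demonstrated initiator. Many proteins would then look longer than they are, with no internal stop to warn her. Table 4 avoids this while recognizing the same stops.

**2. How does she get from that output to correct proteins?**

She keeps only the coordinates, joins each gene's exons and translates afresh, because table 4 misreads her isolate's CUN codons as leucine. Table 3 restores threonine. If conserved positions suggest that AUA still means isoleucine, she should consider a custom table reflecting that. Her records must state the code used for translation.

**3. What must she examine before believing a length difference?**

She should verify the AUG start, align the protein with its curated counterpart, and exclude truncation, readthrough and intron errors. Some Kazachstania also have genuine +1 frameshifts, which require manual annotation under either table.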